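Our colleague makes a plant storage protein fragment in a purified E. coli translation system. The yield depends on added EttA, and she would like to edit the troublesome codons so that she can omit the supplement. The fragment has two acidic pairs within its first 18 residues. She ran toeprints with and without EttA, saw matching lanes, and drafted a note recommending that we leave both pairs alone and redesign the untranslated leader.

That recommendation could clear the very residues that limit the yield. A toeprint requires a ribosome still bound to the mRNA, and early acidic residues can destabilise ribosomes, which probably fall off without leaving a band.

She should add EttA-EQ2, an ATPase-deficient mutant that enters an empty E site and cannot leave. For the original construct and versions with each pair changed to asparagine or glutamine, she needs buffer, active EttA and EttA-EQ2 reactions, starting at 5 µM protein. The mutant holds some ribosomes at initiation, but others can elongate and be caught further on. If only the start band appears, she should try less.

Alongside these go a retapamulin initiation marker, ribosome-free controls and sequencing ladders. An internal EttA-EQ2 band implicates a pair only if neutralising that pair removes it under the same treatment. The P site lies about 15–16 nucleotides upstream.

The approach rests on qualitative evidence from few templates, so she should test single substitutions in a reporter before editing the production construct.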